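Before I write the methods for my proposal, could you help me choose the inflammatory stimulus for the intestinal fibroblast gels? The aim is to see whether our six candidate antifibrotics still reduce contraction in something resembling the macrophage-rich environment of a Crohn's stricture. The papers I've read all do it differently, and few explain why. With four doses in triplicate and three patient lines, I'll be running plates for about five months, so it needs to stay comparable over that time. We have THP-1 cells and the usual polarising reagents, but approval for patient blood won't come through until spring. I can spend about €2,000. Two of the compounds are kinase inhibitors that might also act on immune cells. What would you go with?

I'd use one large, frozen pool of THP-1 conditioned medium. It supplies a broad macrophage mixture, stays comparable over five months, and avoids the ambiguity of coculture, where your kinase inhibitors could act on either cell type.

1. Calculate the volume first. Six compounds, four doses, triplicates and three lines make 216 gels, or roughly 800 with controls and three repeats. At 0.5 mL per well and 25% conditioned medium, that is 100 mL per feed, so make about 400 mL.
2. Differentiate THP-1 cells at about 500,000 per mL with 25 to 50 ng/mL PMA for 48 hours. Wash well and rest for at least 24 hours, since residual PMA affects fibroblasts.
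3. Stimulate with 100 ng/mL LPS and 20 ng/mL IFN-γ for 3 to 4 hours, wash, and collect for 24 hours in low-serum medium. These stimuli can alter contraction themselves, but washing as late as 24 hours discards the early TNF and IL-1β. Check by ELISA that the short pulse preserves both, against an unwashed 0 to 24 hour sample. Make a second preparation after 48 hours with IL-4 and IL-13 at 20 ng/mL each, since strictures contain mixed phenotypes.
4. Before scaling up, pilot each medium and a 1:1 blend at 10, 25 and 50% on all three lines. Inflammatory medium can reduce contraction, so choose the blend only if it gives a clear, submaximal increase. Otherwise, take the best single medium.
5. Pool, filter and store single-use aliquots at −80 °C. Reserve one lot each of collagen and serum.
6. Include unconditioned medium, stimulated vehicle and 2 to 5 ng/mL TGF-β1 controls on each plate, with an ALK5 inhibitor as a reference. Check viability, because toxicity also reduces contraction.

Allow roughly €700 for culture reagents, €600 for cytokine ELISAs and €300 for controls, and cost the collagen separately.

If washing loses the early cytokines, measure the unwashed sample's main factors and, budget permitting, rebuild it from recombinants without LPS/IFN-γ. This omits unmeasured factors, so check that adding the stimuli back reproduces that sample's effect on your gels.

If the pilot gives too small a window, use TGF-β1 with low-dose TNF and IL-1β, which is reproducible but less representative. Once approval arrives, confirm your best two compounds with patient macrophage medium, then use coculture to see whether effects on immune cells add to their benefit.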